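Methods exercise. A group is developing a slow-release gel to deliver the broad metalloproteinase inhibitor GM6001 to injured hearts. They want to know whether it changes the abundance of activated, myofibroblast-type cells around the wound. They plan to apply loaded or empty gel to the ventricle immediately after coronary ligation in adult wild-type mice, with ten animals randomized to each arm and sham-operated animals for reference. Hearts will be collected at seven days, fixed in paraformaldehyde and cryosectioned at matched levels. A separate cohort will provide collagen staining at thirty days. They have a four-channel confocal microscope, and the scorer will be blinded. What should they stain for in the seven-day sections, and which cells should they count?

Seven days after ligation, the wound should be rich in granulation tissue, and many of its fibroblasts should have become contractile. The usual marker for that state is alpha-smooth muscle actin, and the timing suits it well.

The antibody, however, binds that actin in any cell containing it. Arteriolar smooth muscle stains intensely, as do some pericytes, and granulation tissue is full of growing vessels. Metalloproteinases help vessels sprout and remodel, so GM6001 could change the total stained area without changing myofibroblast numbers at all. We need to recognize vessel walls and leave them out, which an endothelial marker such as CD31 allows.

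Stressed cardiomyocytes at the border may also express this actin, and their autofluorescence can resemble staining. Cardiac troponin identifies them while outlining the surviving muscle, which gives us a wound edge independent of the cells being counted. A nuclear stain fills the fourth channel and lets us count cells instead of bright patches.

Would another fibroblast marker be better? Vimentin also labels endothelium and leukocytes, while periostin is secreted and hard to assign to individual cells. PDGF receptor alpha includes resting fibroblasts and can weaken with activation. Lineage tracing is unnecessary because the question concerns the cells' present state. Reaction to the gel itself is covered by the empty-gel arm, and the later collagen stain answers a separate question.

I would stain for alpha-smooth muscle actin, CD31 and cardiac troponin T, with DAPI. Count nucleated, actin-positive cells that lack both CD31 and troponin and lie in the interstitium, excluding those wrapped around a CD31-positive vessel, since vessel muscle is itself CD31-negative. Report cells per square millimetre within a fixed-width band at the infarct edge, using one value per mouse. I am confident that this is a sound measure, although a few detached pericytes may be included. The one control I would add is an infarct section without primary antibodies, because dead muscle and the mouse's own immunoglobulin can produce background that sham hearts would not reveal.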